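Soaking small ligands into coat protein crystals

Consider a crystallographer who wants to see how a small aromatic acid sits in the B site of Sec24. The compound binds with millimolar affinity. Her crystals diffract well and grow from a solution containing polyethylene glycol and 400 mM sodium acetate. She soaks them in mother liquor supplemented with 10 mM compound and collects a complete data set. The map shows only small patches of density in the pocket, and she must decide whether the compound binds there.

The soak should be repeated in chloride. Acetate binds the B-site arginines that recognize ligand carboxylates, and here it outnumbers the compound fortyfold. The patches may therefore be acetate itself. Transfer the crystals stepwise into a solution with chloride replacing acetate, holding the pH with a non-carboxylate buffer. Keep acetate out of the ligand stock and cryoprotectant, and give ligand-free controls matching NaCl. Because acetate's affinity is unknown, the lost occupancy cannot be calculated. Compare maps from both salts, with and without ligand, before concluding that the compound fails to bind.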